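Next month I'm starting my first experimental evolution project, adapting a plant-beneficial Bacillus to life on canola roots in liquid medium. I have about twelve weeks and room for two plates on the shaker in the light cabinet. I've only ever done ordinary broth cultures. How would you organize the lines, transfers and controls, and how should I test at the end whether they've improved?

I'd run six independent lines on roots, making the bacteria colonize a fresh seedling at every transfer. Allow two weeks for practice, seven for evolution and three for testing.

1. Set up two 12-well plates, each holding three root lines, three lines without plants and two uninoculated seedlings, with the spare wells separating treatments. Give the plant-free lines a little carbon, such as 0.1% glycerol, and dilute them 1:100 at each transfer. They reveal general adaptation to culture.
2. Start each line from a separate ancestral colony, freezing each founder in 20% glycerol at -80°C.
3. Inoculate sterile four-day-old seedlings at OD600 0.02 in about 3 mL of half-strength MS. Shake at 80 to 100 rpm and 22 to 25°C.
4. Three times weekly, rinse each colonized root with two slow dips and place it beside a fresh seedling in new medium, discarding the old root next time. That gives about 20 transfers. Sow extra seed for each, since contaminated seedlings are a common setback.
5. Every week, recover cells from the discarded roots, count and freeze them, and streak for contaminants, so you can restart a lost line.
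6. Finally, revive ancestors and evolved populations together, preculture them identically, and compare log CFU per root after 48 hours, using six plants each in repeated batches. Treat the line as your replicate.
7. Also test the spread you selected for: put a second colonized set through one transfer and count the new roots after 48 hours. Lines may evolve thick, clumpy biofilms that rinse off, so direct counts can hide a gain. Photograph roots before and after rinsing, and if losses are heavy, give the transfer test more weight.

If you can get a neutrally marked ancestor, 1:1 competitions will detect smaller gains. Check that improved lines still benefit the plant.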